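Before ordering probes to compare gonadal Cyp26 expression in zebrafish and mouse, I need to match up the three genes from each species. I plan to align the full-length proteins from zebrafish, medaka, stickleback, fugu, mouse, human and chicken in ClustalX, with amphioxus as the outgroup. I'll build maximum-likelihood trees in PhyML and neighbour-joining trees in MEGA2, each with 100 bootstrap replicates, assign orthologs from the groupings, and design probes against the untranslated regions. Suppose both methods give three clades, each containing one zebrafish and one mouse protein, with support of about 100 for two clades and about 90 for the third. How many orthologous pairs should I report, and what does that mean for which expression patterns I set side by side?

The evidence of ancestry passes from genome to annotated protein, then to alignment, tree and probe. The first place it can be lost is the genome itself. If fish and tetrapods retained different copies after an ancient duplication, the survivors could cluster together despite being paralogs, and high bootstrap support would not reveal it. That requires both copies to persist until the lineages split, followed by complementary losses leaving no second copy in any sampled species. Three clades with one zebrafish and one mouse member each are much more simply explained by three genes in their common ancestor. Losing a copy from the later teleost duplication would not matter, because either survivor remains orthologous to the mouse gene. Conserved neighbouring genes could offer quick corroboration, but nothing here suggests a mismatch.

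During alignment and tree building, divergent ends may be misaligned and fast-evolving sequences misplaced. To change the pairing, those errors would have to outweigh the signal across roughly 500 residues of a conserved P450. With four fish, three tetrapods and agreement between methods, that is unlikely. Support of about 90 is good, and uncertainty in the order of the three clades does not affect their membership.

Finally, moving to untranslated regions leaves the conserved coding sequence behind, which helps distinguish paralogs. A probe could miss transcripts with shorter 3′ ends, but choosing sequence shared by the annotated isoforms handles that, and it has no bearing on orthology.

Report three orthologous pairs: zebrafish cyp26a1 with mouse Cyp26a1, cyp26b1 with Cyp26b1, and cyp26c1 with Cyp26c1. Order species-specific probes for all six and set each pair side by side at comparable gonadal stages in each sex. If different family members predominate in the two species' gonads, read that as divergence in gene use and keep the pairings.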